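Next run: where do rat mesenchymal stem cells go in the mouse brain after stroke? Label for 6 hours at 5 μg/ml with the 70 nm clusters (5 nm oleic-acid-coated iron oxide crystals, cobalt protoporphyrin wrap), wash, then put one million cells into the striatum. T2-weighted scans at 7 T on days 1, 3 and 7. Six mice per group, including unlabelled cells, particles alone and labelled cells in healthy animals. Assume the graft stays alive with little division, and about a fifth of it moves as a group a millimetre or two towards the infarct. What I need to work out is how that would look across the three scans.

The appearance depends on the size of the dark region compared with the distance travelled. A million cells occupy roughly 2–4 μl, equivalent to a ball just under 2 mm across. At a rough uptake of a few picograms of iron per cell, the graft contains tens of millimolar iron. Its T2 would be around a millisecond or less, against echo times of tens of milliseconds, so it will be completely black.

The first risk is saturation. Losing a fifth of the cells leaves the core just as black and reduces its diameter by only about 7%. The 200,000 moving cells form a mass roughly 1 mm across, also black, and would remain visible after considerable dispersal. Saturation therefore prevents counting but favours detection.

The second risk is that blooming swallows the movement. Spin-echo imaging refocuses much of the static field disturbance, so the void should have a radius of roughly 1–1.5 mm. A group centred 1 mm away reaches about 1.5 mm, plus its own blooming, and would only distort the edge. At 2 mm it should protrude clearly. Gradient-echo imaging would obscure considerably more.

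Haemorrhage or iron-laden macrophages could also darken the route, but with a living graft they should be secondary, and the unlabelled and particle-only groups help gauge them.

Expect a large black injection site on day 1, perhaps a slight asymmetry on day 3, and a dark bulge or tongue towards the brighter infarct by day 7, assuming movement is spread over the week. It will be subtle at 1 mm and clear at 2 mm, probably still joined to a core that has barely faded. Healthy animals and particles alone should show largely stationary voids. Measure the leading edge on registered scans, allowing for oedema, and confirm with iron staining plus a rat-specific marker. Neither darkness nor void volume will give the migrating fraction.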